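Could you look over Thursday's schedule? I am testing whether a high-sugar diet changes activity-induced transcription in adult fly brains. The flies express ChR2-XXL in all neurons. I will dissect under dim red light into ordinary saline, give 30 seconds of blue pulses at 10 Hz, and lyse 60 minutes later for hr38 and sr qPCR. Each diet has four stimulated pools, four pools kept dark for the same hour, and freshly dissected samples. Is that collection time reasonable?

Yes, collect at 60 minutes. An hour is too short when dissected fly brains are depolarized with high KCl, which induces activity genes slowly and calls for about 90 minutes. You are driving firing with light, and an hour suits that stimulus even after dissection.

Run the schedule as written, staggering the pools so that each gets the same interval before lysis. Normalize hr38 and sr to a stable reference gene, calculate induction against the dark pools from the same diet, and then compare that induction between diets.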